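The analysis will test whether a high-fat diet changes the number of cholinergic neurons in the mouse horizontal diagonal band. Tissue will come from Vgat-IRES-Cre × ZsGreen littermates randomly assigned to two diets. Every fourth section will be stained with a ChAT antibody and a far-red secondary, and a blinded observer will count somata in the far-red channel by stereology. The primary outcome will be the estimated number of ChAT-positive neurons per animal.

Cell identity here comes directly from ChAT protein. Misclassification arises when a Vgat cross's fluorescence defines the population, because it can include most basal forebrain cholinergic neurons, although support is limited to one reporter and findings vary by lab. The green channel plays no part in these counts, so stray reporter expression cannot alter them, whatever its origin.

We will therefore count every ChAT-positive soma that meets the stereological rules, estimate one total per mouse, and compare diets with Welch's t-test, reporting the difference and its 95% confidence interval.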